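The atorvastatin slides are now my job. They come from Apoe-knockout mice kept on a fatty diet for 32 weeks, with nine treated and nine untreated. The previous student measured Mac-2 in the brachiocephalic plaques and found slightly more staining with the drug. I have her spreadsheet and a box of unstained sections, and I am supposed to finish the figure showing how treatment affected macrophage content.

Untreated plaques this old are where Mac-2 misses the most macrophages. It labels only those with galectin-3, and statins raise that share, so more staining could even accompany fewer macrophages. I will measure the total with CD68, co-staining for galectin-3 and nuclei and counting whole plaques in three to five sections per mouse. CD68 gets the main panel. Double-positive cells divided by all CD68-positive cells, calculated per mouse, gets a separate phenotype panel. Meanwhile, I am relabelling her column "Mac-2-positive area" and leaving macrophage content undetermined.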